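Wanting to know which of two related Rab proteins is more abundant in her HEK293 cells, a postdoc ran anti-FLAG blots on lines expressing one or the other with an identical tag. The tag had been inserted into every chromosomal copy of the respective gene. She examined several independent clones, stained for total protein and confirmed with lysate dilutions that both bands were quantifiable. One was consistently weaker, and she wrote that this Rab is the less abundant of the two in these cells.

Sending her off to repeat the comparison in another vector would delay a sound conclusion and answer a different question. That precaution belongs to proteins expressed from transfected plasmids. There, a common backbone can suppress one coding sequence much more than a related one, so both should be retested with a different 5′ untranslated region before the proteins are blamed.

Her tags, however, sit in the chromosomal genes. Each Rab is made from its own promoter and transcript, with no expression vector involved. Any influence of those native sequences is part of the abundance she set out to measure.

The ordinary analysis therefore applies. She should divide each FLAG signal by the total protein in its lane, using dilutions within the linear range. She should then calculate the ratio between the two Rabs and report it with the variation among independent clones. The identical tag allows one antibody to compare them, and the separate clones guard against a peculiarity of one line. Her statement about abundance in these tagged cells can stand.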